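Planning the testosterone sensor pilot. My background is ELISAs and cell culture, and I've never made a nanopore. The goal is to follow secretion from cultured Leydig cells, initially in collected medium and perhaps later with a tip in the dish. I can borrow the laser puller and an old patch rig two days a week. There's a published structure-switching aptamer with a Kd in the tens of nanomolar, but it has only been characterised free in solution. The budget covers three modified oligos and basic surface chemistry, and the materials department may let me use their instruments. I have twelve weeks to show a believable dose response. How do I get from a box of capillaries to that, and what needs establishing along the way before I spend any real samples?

Aim for a dose response in buffer by week eight and in spiked medium by week twelve. The main risk is that the aptamer stops switching when tethered, and because testosterone is neutral, your signal depends on that switch.

Order the thiolated aptamer and a matching scrambled control now, reserving the third oligo for attachment at the opposite end. Check whether the published switch requires a complementary strand.

- In weeks 1 to 3, learn to pull filamented quartz, aiming for openings of about 10 nm so the aptamer layer nearly fills the tip. Backfill with filtered buffer, tap out bubbles, and sweep ±0.5 V between Ag/AgCl wires. Get resistances agreeing within about 20%, and ask the materials department for electron microscopy.

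- In weeks 4 and 5, coat with vapour-phase aminosilane, then 1 mM MBS crosslinker for an hour, then 5 µM reduced, desalted, refolded aptamer for at least two hours. Rectification, the curve's asymmetry, should reverse with silane and return with DNA. Coat between rig days, ten or more at once, because losses are common.

- In weeks 6 to 8, test 1 pM to 1 µM in the published binding buffer, going lower if the first dose saturates. Hold ethanol at 0.1% throughout and use glass vials, since testosterone sticks to plastic. Read the low-current branch, normally +0.5 V inside relative to the bath. Changes in the layer's charge density and ion permeability should add there but tend to cancel on the other branch, so keep full sweeps to confirm this for your aptamer. Expect the current to rise if the layer expands and fall if it contracts. Look for responses above three times the blank standard deviation on five sensors across batches, with flat scrambled and vehicle controls.

- In weeks 9 to 12, calibrate in unused medium, serum-free or with charcoal-stripped serum. Check drift, 80 to 120% spike recovery, and cross-reactivity with androstenedione, progesterone and dihydrotestosterone. Only then try real samples, split with an ELISA.

If nothing responds by week seven, order the third oligo and check tethered binding on a flat surface, by QCM-D if available, although small signals make a negative inconclusive. Leave the dish until you have shown reversibility and hours of stability.

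Run an ELISA on spare medium early to establish your working range, because some Leydig lines, notably MA-10, make mostly progesterone.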